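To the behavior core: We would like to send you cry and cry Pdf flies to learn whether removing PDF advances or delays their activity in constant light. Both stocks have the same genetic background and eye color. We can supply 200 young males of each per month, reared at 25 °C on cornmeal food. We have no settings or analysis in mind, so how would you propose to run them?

Unequal eye pigment often troubles lighting experiments, but your stocks are matched.

What your request leaves open is the amount of the treatment. A condition named as though it were simply on or off usually gets run at the equipment's default. If the amount matters more to one group than to the other, that default quietly determines the finding.

"Constant light" is just such a condition for these stocks. Although cry flies peak at about the same time whether it is dim or bright, cry Pdf flies can go from several hours behind them to several hours ahead. Why is unresolved. We could send you either answer, depending on which chamber happened to be free.

We therefore propose three chambers, at about 30, 300 and 1,000 lux at tube level, each holding 30 flies per genotype with identical entrainment and temperature. Please send about 100 of each stock now, and as many again for a repeat. We will record nine days but fit phase on day two, because over half of the double mutants may score arrhythmic later. You will receive the lamp details and, for each intensity, rhythmicity, period and the difference in circular mean phase. We will call it a general advance or delay only if its direction survives the whole range.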